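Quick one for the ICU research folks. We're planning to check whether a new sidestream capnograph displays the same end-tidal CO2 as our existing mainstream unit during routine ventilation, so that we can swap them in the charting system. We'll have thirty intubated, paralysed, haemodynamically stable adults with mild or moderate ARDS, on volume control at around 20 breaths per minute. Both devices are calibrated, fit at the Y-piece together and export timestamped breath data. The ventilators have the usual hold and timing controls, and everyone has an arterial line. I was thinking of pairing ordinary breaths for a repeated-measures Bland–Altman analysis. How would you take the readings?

At 20 breaths per minute, each cycle lasts three seconds and expiration about two. A sidestream analyser typically has a rise time of a few tenths of a second, so it should have time to approach the end-expiratory value. In ARDS the alveolar plateau slopes, and the slower device may consequently read a little low. That difference would also appear in the chart after a swap, so it belongs in the measured bias. Prolonging expiration or using holds would change the waveform and could give agreement that routine ventilation does not deliver.

Transport along the sampling line takes perhaps one to three seconds, enough to displace a reading by a whole breath. In paralysed, stable patients on fixed volumes, however, neighbouring breaths usually differ by around 1 mmHg or less, compared with clinically important differences of several mmHg. The timestamps allow corresponding breaths to be matched, and an occasional mismatch would add little.

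Interference between the devices is similarly small. Sampling removes about 50 to 200 mL per minute from a minute ventilation near 8 litres, or at most a few percent. The extra adapter adds some dead space, but both instruments see the resulting CO2 level together. The arterial to end-tidal gap, by contrast, can exceed 10 mmHg in ARDS. Blood gases would mainly measure that physiological gap and would not help establish whether the two displays agree.

A few minutes of recording supplies dozens of pairs per patient, so precision will be limited mainly by the thirty patients. If the differences have a standard deviation of 2 mmHg, treating each patient as just one observation gives uncertainty of roughly 1.3 mmHg on each limit of agreement. That is serviceable, and the proposed repeated-measures analysis accounts for clustering.

The readings should be taken as planned, with both devices recording simultaneously for about five minutes at unchanged ventilator settings, and their displayed values paired over ordinary breaths for the repeated-measures Bland–Altman analysis.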